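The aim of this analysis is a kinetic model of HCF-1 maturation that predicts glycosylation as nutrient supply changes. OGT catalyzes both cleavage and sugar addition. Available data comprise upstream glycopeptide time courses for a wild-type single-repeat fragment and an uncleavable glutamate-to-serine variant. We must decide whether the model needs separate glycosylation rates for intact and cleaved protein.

Replacing the cleavage-site glutamate can itself lower glycosylation, probably by holding OGT on the uncleavable repeat. Fitting the intact protein's rate to that variant could therefore build false coupling into the model. We will instead fit a docking mutant, with alanines replacing repeat threonines 17, 19, 21 and 22, and validate against a repeat deletion. If both resist cleavage and match wild-type precursor and product, we will use one rate. A shared difference could reflect either cleavage or recruitment. The artifact's size is poorly established, so replicates will set our uncertainty.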